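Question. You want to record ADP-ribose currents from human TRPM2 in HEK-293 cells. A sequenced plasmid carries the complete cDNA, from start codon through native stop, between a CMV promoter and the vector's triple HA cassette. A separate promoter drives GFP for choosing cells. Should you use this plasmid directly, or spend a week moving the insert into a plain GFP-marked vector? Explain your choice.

Model answer. The map places a repeated tag beside a region that the protein needs for its work. Extensions in such places can get in the way of native interactions, even when the protein is made and delivered properly. When human TRPM2 is fused to C-terminal triple HA, it reaches the surface but loses most of its ADP-ribose current and nearly all of its H2O2 response, probably because its NUDT9H domain is disturbed. Ending translation straight after one copy largely repairs this.

However, the tag must be translated as part of the channel to do that harm. This insert retains its own stop codon, so ribosomes finish before reaching the cassette. Both vectors would make the same untagged protein, and subcloning would gain nothing. Transfect the existing plasmid and record from green cells.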